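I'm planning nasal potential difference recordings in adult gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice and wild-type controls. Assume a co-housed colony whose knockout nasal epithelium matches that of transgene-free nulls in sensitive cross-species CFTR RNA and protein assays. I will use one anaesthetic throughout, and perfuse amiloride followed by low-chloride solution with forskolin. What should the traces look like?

Your negative group carries a gene meant to operate only elsewhere, and a source that is nominally shut down can still contribute signal. Scanner room lights, for instance, can emit radio noise while switched off, probably because their electronics remain powered. In this strain, macrophages express the intestinal human CFTR transgene, so their normal responses can't be read as independence from CFTR.

To restore your chloride response, though, the transgene would have to be expressed in the nasal epithelium. Yours matches a complete null in assays that would detect the human product. Expect clear hyperpolarisation in wild types during the final perfusion, and little or none in the knockouts. Go ahead with these mice, and interpret the difference as CFTR-dependent transport.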